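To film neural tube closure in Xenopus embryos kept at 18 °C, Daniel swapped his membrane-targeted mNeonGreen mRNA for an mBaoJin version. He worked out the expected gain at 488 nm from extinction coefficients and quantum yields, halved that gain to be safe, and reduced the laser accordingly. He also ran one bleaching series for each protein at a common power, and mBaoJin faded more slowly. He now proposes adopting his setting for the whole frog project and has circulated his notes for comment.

The proposed power has no measurement of embryo brightness behind it. Purified-protein constants say nothing about how much protein folds, matures and survives in a frog at 18 °C, and halving the predicted gain still assumes that there is one.

That assumption fails in day-old zebrafish expressing membrane-targeted, codon-optimised mRNA. There, at 488 nm, mBaoJin is dimmer than mNeonGreen, StayGold-E138D is about half as bright, and mStayGold only draws level. Their benefit is photostability, and a discounted calculation can still call for half the power actually required. Those benchmarks come from one confocal system and the cause is unresolved, so the ranking in frogs may differ. Daniel needs his own measurement.

1. He should give mBaoJin and mNeonGreen the same membrane tag and codon optimisation, so that only the protein differs.
2. He should co-inject each with equally tagged mScarlet3 mRNA at the one-cell stage to control for delivery. About 40 pg of each is the zebrafish dose, which he may need to adjust equally for both groups.
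3. He should raise the embryos at 18 °C to his filming stage and image about 20 per construct, three fields each, with identical settings.
4. He should subtract each channel's laser-off background, divide mean green by mean red, and average per embryo. Kruskal–Wallis and Dunn's tests then compare the constructs.
5. He should calculate B as mBaoJin's mean ratio divided by mNeonGreen's, or use 1 if they are indistinguishable. Below saturation, the required power is his old power divided by B, even if that means an increase.
6. He should confirm that this restores his customary raw signal and image quality.
7. He should repeat the bleaching work, because a common power makes a dim protein look better than it is. He needs several hundred frames, in triplicate at several powers, normalised to starting intensity and compared at matched initial signal. Power after the objective and scanned area belong in the record, as a quarter of the area receives four times the average irradiance.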